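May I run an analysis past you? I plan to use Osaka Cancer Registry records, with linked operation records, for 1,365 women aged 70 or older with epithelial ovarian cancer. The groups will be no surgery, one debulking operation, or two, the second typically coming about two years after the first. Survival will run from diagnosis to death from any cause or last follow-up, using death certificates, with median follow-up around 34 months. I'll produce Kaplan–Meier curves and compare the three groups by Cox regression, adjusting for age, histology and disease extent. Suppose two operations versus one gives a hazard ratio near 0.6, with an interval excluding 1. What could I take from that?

The step that looks most inert is sorting women by their number of operations. Besides recording treatment, that label records survival: a woman can enter the two-operation group only by living until her second operation, typically about two years after the first. Starting the clock at diagnosis credits that guaranteed survival to repeat surgery, while anyone who dies beforehand is counted in the one-operation group. This is immortal time bias, and adjustment for age, histology and extent does not remove it.

Its likely size is large against 34 months of median follow-up. As a rough illustration, with a median survival of three to four years and a constant hazard, 30–37% of women would die within two years, compared with almost none of those labelled as having two operations. That could produce a hazard ratio of 0.6 or lower even if the second operation did nothing. The Kaplan–Meier curve would show an artificial early plateau.

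Deaths before any surgery similarly accumulate in the no-surgery group. They distort comparisons with that group, but cannot explain two operations versus one, since those women belong to neither. The decision to reoperate matters more, because it selects fitter women with resectable recurrence, which baseline registry variables capture poorly. The one-operation group mixes women too ill for further surgery with women who never relapsed, so the net direction of this confounding is uncertain.

The hazard ratio of 0.6 would therefore not show that a second operation prolongs life, even with an interval excluding 1. Surgery should be modelled as a time-dependent exposure, with each woman contributing one-operation time until the date of her second. For survival curves, use a prespecified landmark, such as 24 or 30 months, grouping survivors by operations received by then. The estimate will probably move substantially towards 1, or beyond it, and any remaining advantage would need recurrence and fitness data before being read as a treatment benefit.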